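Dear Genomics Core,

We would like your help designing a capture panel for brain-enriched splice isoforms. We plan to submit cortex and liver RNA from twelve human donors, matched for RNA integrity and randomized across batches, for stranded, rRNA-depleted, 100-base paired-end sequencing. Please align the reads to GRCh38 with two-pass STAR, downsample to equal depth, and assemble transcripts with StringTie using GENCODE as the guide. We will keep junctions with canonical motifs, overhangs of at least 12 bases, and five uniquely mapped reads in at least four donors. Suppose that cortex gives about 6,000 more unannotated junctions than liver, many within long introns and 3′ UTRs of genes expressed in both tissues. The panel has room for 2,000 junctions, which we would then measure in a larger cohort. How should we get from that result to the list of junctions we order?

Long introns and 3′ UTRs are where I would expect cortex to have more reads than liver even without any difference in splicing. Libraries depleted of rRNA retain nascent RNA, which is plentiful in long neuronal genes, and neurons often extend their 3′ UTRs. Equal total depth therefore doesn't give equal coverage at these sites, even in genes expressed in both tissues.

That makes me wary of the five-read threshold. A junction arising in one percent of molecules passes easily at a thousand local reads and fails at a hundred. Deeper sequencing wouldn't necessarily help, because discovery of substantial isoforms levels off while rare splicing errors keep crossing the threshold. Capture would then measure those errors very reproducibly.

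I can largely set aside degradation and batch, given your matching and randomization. Misalignment is harder to dismiss, because the regions with extra cortex reads are also packed with repeats. What would STAR do with a continuous Alu read that differs from the reference at a few edited bases? It may find a better match by placing half in a neighboring copy and calling the gap an intron. Only the best placement need be unique, and an error driven by sequence recurs across donors, so all your filters could pass it. Some of the 6,000 may never have been spliced.

Before choosing anything, I would screen both tissues with EASTR, which tests whether the two splice site flanks resemble each other and how often they occur in the genome. That targets the error while sparing real junctions that merely overlap a repeat. I would remove the flagged alignments, report the flagged fraction for each tissue, and repeat the assembly and counts.

From the survivors, order up to 2,000 with substantial cortex usage and consistent enrichment within donors, measured against local coverage so that rare splicing errors don't win places.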